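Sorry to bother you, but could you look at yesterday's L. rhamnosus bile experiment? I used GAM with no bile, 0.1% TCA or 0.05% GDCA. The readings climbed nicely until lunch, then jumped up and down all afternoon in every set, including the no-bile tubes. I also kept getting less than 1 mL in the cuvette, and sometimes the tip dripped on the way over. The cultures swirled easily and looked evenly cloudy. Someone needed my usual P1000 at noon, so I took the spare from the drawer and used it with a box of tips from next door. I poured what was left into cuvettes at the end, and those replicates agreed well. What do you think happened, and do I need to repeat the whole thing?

The spare P1000 probably wasn't sealing with the borrowed tips, and I doubt you need to repeat everything. An air leak explains the drips and short volumes, and an underfilled cuvette can put the meniscus in the light beam, making OD jump. The trouble began with the swap, affected the no-bile tubes and vanished when you poured, so the cultures were very likely fine.

To check, draw up 1 mL of water with that pipette and those tips, and hold it upright for 20 seconds to see whether it drips. Then weigh five dispenses, which should each be about 0.99 to 1.01 g. Try again with the proper tips. If that cures it, the fit was wrong. If not, the pipette probably has a worn seal or loose shaft, so label it for servicing.

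Keep the morning readings and poured endpoints, provided the latter were within your spectrophotometer's linear range. Exclude all the pipetted afternoon readings, even the plausible ones, and note why. You can't reliably correct them afterwards.

That leaves you a comparison of early growth and final OD. Repeat only if you need the full curves, or growth rates that the morning points don't cover. If you need independent replicates anyway, the next run can fill the gap, using your usual pipette and matching tips.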